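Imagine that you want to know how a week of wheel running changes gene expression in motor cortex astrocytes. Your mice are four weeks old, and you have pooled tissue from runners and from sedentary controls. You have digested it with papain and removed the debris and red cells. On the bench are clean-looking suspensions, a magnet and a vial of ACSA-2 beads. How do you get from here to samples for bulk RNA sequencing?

You need another vial, containing anti-O4 beads, and you must use it first. Clearing debris leaves intact oligodendrocyte-lineage cells behind, and some probably bind ACSA-2 just as astrocytes do. Select straight away, and out of every twenty cells you might have twelve astrocytes and seven oligodendroglia. Would another column help? It is unlikely to, because a cell carrying beads simply sticks again.

So block the Fc receptors, give the anti-O4 beads fifteen minutes in the refrigerator, wash, and run the cells through a column on the magnet. Now, keep what drips out, along with three 500-microlitre rinses. Spin that down, label it with ACSA-2 beads for fifteen minutes, wash, and capture the astrocytes on a fresh column. Elute off the magnet and repeat the capture. You can now hope for about seventeen astrocytes in twenty, with roughly one O4-positive cell.

The support for these proportions is slim, so try both routes on one divided suspension. Stain runners and controls separately as well, since unequal contamination can pass for an effect of exercise.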